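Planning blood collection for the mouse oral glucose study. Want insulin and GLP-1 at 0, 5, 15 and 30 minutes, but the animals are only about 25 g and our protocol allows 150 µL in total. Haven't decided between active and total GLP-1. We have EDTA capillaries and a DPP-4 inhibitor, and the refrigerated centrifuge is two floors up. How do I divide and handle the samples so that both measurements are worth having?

I would measure insulin at all four times and total GLP-1 at 0 and 5 minutes only. Your 150 µL yields about 70 µL of plasma, too little for both throughout with most ELISAs. Total GLP-1 better reflects secretion, because the active form is cleaved within minutes in mice, and 5 minutes should be near the peak.

1. Choose the kits first. You need a mouse insulin assay using 5 µL and a total GLP-1 assay using 10 to 15 µL that can detect fasting mouse levels. Plan on single wells, with duplicate standards and pooled controls.
2. Take 50 µL from the tail at 0 and 5 minutes and 20 µL at 15 and 30. That gives roughly 23 and 9 µL of plasma respectively, leaving 10 µL of blood for glucose readings and losses.
3. Fast for 4 to 6 hours, take the baseline, then gavage, typically with 2 g/kg glucose. Keep the mice warm for good flow and stagger them so that bleeds never coincide.
4. Empty each capillary immediately into a chilled tube on ice. Total GLP-1 does not require DPP-4 inhibitor, but adding it beforehand at the supplier's concentration keeps the active assay open to you.
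5. Have a helper carry batches upstairs on ice within 30 minutes and spin at 2,000 g for 10 minutes at 4 °C. If you are alone, use a minicentrifuge beside you and return the tubes straight to ice.
6. Freeze separate aliquots for each assay at −80 °C. Narrow tubes make plasma easier to recover. Avoid squeezing the tail hard, since haemolysis lowers measured insulin.

Pilot this in two or three mice. If GLP-1 needs more plasma, or all four times are essential, use a small-volume multiplex or separate cohorts. Choose active GLP-1 if your question concerns DPP-4 or intact hormone exposure, in which case the inhibitor is essential at collection.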